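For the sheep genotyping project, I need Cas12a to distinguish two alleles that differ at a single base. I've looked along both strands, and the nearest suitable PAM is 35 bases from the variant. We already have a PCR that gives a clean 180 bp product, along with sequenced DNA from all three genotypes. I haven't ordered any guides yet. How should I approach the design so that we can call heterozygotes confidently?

Introduce a PAM with a PCR primer, since the natural one is too far away for a guide to cover the variant.

1. Design a 30 to 35 base primer that creates TTTV, placing the variant at about spacer position 5 or 6, within the seed. This leaves four or five matched bases after the PAM for extension. The primer must stop before the variant, or it will overwrite it. Choose the strand needing fewer changes.
2. Keep your existing opposite primer, run an annealing gradient and sequence the product. Check both primer sites for breed polymorphisms, since allele dropout makes heterozygotes look homozygous. If amplification is poor, reamplify your diluted 180 bp product.
3. Order a guide for each allele with 20 base spacers, plus 17 or 18 base versions, which often discriminate better. If both pairs cross-react, try a deliberate mismatch near the variant.
4. Run each guide in a separate well, starting with 50 nM Cas12a, 60 nM guide and 250 nM reporter at 37 °C. Compare initial slopes, because mismatched targets can reach the same plateau.
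5. Plot one guide's slope against the other using replicate PCRs of your sequenced genotypes. Heterozygotes should form a distinct middle cluster.

Include all three genotypes and a no-template control on every plate, and repeat any weak or borderline samples.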